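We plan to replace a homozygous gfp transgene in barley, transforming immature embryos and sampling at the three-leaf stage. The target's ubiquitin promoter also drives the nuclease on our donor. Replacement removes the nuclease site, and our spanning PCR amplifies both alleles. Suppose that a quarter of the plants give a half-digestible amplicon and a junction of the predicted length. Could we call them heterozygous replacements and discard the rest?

No conclusion about identity is safe when it rests on length and the sample may hold related molecules. Whatever matches is credited to the expected one. On brain blots, full-length amyloid precursor protein runs almost with its secreted fragment, so secretion is overestimated.

Your related molecule is rearranged donor. With that ubiquitin promoter on board, it can recombine to build the junction and then integrate at random. A plant altered in only some tissues can look the same. You could call that quarter candidates, but most may transmit no replacement, and your best plants could be among the discards.

Keep first any plant whose amplicon wholly resists digestion and which has a junction, even an overlong one. Complete resistance probably reflects strong, early nuclease action, and a genuine event can gain length through end joining on one side. The ranking rests on few events, and end joining alone can destroy both sites, so self each plant and test about twelve offspring. Seek those that retain the junction with only the donor-derived allele at the target, then check both ends by blotting and long-range PCR.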